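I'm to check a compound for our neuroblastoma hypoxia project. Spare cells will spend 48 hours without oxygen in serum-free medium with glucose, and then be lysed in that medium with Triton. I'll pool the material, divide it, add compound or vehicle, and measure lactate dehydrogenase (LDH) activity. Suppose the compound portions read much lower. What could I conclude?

I pause at removing a growth stimulus during an energy shortage, since cells that spend less may never run short. Neuroblastoma cells without serum can avoid most hypoxic injury, probably because they make less protein. Labs disagree on how widely that holds, so for a protection experiment I'd keep 10% serum and check my line with and without it.

To mislead me, though, the effect needs a readout that depends on how many cells hypoxia kills. Here Triton opens them all, and the compound meets only identical portions of one lysate. Survival beforehand can't create a difference between those portions.

A lower reading would mean that the compound inhibits LDH or interferes with its detection, and would say nothing about protection. I'll use the serum-free material as planned, match the solvent, subtract blanks, and report activity as a percentage of vehicle.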